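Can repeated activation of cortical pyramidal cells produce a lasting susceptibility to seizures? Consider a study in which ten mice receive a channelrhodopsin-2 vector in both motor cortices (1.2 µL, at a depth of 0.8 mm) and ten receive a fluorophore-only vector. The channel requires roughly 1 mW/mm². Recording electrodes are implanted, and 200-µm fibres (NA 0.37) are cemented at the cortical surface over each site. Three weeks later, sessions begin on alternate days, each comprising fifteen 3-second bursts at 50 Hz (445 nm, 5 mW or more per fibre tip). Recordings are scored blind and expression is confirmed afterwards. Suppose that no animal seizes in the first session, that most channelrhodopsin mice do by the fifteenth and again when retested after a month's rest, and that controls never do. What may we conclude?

The first thing to check is whether enough light reaches the cells, since cortex scatters and absorbs blue light strongly. Five milliwatts through a 200-µm core gives about 160 mW/mm² at the tip, so the light can weaken about 160-fold before falling below threshold. Allowing for spreading and scattering, I would roughly expect several mW/mm² at half a millimetre and something near threshold at 0.8 mm. The deepest cells may be missed, but your injection should also transduce shallower ones, and layer 5 cells extend channel-bearing dendrites towards the surface. Attenuation would matter only if almost no cells were recruited, which is hard to reconcile with seizures confined to channelrhodopsin mice. It limits claims about which layers were responsible.

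Heating or surgical injury could also make cortex irritable. However, each session delivers at most 45 seconds of light, and the controls, given the same vector injection, implants and illumination, never seize. Those insults therefore do not explain the result.

A subtler possibility is that expression keeps rising, making the same light a stronger stimulus. It would have to rise enough to turn a stimulus that provokes no seizures into one that does so in most mice. Expression from the usual vectors is substantial by three weeks, and the upper layers are already lit far above threshold, so I think this is a less likely explanation than kindling. Stable early light-evoked responses in your recordings would count against it, and channelrhodopsin mice first stimulated at the later age would test it directly.

You can reasonably conclude that repeated activation of these neurons, assuming histology confirms pyramidal targeting, produces a kindling-like susceptibility to evoked seizures that persists for at least a month without stimulation. The result does not establish spontaneous epilepsy or identify the layer or plasticity mechanism involved.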